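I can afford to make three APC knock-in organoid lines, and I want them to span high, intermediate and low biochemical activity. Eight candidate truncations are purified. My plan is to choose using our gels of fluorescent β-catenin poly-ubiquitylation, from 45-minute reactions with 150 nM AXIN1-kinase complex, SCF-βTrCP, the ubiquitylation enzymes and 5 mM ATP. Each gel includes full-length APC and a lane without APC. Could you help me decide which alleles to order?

Hold the order until you have repeated the comparison with phosphorylation slowed. At full kinase activity, AXIN1 alone sends much of the β-catenin to the ligase. A partly active truncation can then pass for a dead one, and your low and intermediate lines might carry equivalent alleles.

1. Put about 5 µM CHIR-99021 into all comparison tubes before ATP, and quench after 30 minutes. This partial GSK3 block hurts the APC-free reaction most, opening a gap of around sixfold. It cannot serve as a negative control, so also include a tube lacking AXIN1-kinase complex.
2. Treat that dose as provisional. Before running the candidates, titrate 0 to 20 µM with and without full-length APC, seeking the largest ratio with measurable background and leftover substrate.
3. Measure each lane's poly-ubiquitylated fraction, subtract the APC-free value, and divide by the similarly corrected full-length value.
4. After three independent runs, pick one allele from each distinct tier.

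Verify signaling in the organoids too. Some defects, such as loss of the β-catenin-inhibitory domain, escape this purified assay.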